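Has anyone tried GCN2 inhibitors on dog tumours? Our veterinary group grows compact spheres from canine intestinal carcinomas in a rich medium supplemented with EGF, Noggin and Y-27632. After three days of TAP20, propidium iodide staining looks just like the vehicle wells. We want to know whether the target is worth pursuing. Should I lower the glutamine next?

**Best answer:** Test the Y-27632 first, since it can hide core killing in human colon spheres. Evidence is limited and differs among labs, so check whether it applies to dogs.

Wash formed spheres and run vehicle and drug, each with and without the supplement, for 72 hours. Provided withdrawal is tolerated, extra core death over matched vehicle only in its absence indicates masking.

Dense cores already run short of nutrients. Lowering glutamine keeps the confounder and is exploratory, as inhibition may then protect or kill. If nothing dies, check TP53, which apparently must be functional, and confirm blockade of starvation-induced ATF4.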